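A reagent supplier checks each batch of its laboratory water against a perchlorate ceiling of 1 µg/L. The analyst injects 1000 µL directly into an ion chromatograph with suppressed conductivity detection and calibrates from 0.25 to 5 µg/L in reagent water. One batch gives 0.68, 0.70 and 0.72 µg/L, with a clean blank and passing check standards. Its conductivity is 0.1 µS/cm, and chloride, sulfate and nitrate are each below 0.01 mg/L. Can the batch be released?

Most analysts would read the concentration straight from the calibration line and compare it with the ceiling. To see whether that is justified, follow how the peak area arises.

At a fixed injection volume, a standard of concentration C produces an area A = kC, taking the intercept as negligible. A sample produces A = RkC, where R is its response relative to an equal standard. The instrument reports A/k, which equals RC. The true concentration is therefore the reading divided by R, and the ordinary calculation is right whenever R is close to one.

R can fall well short of one when a large injection carries tens of mg/L of chloride and sulfate, as tap water does. Together with nitrate and carbonate, they create a broad peak, and perchlorate becomes misshapen on its trailing edge. Readings near 1 µg/L can then be 30–50% low, with greater losses at larger volumes and lower levels. In such water, a very repeatable 0.70 could conceal an exceedance. Findings are not uniform across laboratories, so anyone analysing it should measure R by spiking similar perchlorate-free water at the limit and comparing it with a clean standard.

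This batch, however, has thousands of times less chloride and sulfate than that, and its conductivity rules out any substantial load of other ions, including carbonate. There is no large anion peak to supply a tail. Sample and standards are effectively the same matrix, so R can be taken as one.

The routine procedure applies:

1. Confirm that the blank and check standards passed, as they did.
2. Confirm that the readings lie within the calibrated range, as they do.
3. Average them to obtain 0.70 µg/L.
4. Compare that value with 1 µg/L, allowing for the usual measurement uncertainty.

Report 0.70 µg/L and release the batch. It needs no recovery correction, smaller injection or cartridge treatment.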